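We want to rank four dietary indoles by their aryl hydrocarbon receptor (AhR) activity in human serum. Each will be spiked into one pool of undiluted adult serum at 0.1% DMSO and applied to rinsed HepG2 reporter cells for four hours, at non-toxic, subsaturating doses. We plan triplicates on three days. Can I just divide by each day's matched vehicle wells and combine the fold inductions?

Dividing by a control bathed in a complex fluid always gives me pause. If that fluid already delivers the stimulus, the denominator swells and real effects shrink. AhR assays dosed in culture medium suffer badly from this: light-protected DMEM can read 200–300 times higher than buffered saline, and 10% fetal bovine serum damps that by an erratic amount.

The trouble requires a strongly activating fluid to be present during exposure, though. Your medium is rinsed away, and pure adult human serum reads only slightly above saline. Agonists can change order between those two fluids, but serum is the one you are asking about.

So go ahead. Divide each sample by that day's vehicle mean, treat the three days as your independent replicates, and report the result as a ranking in adult human serum.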